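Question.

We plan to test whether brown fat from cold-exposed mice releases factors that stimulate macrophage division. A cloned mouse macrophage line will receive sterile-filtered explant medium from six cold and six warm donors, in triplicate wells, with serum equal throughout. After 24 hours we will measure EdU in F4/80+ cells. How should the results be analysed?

Model answer. Serum could drive division by itself, but it is matched across wells.

More interesting is the reliance on one identity marker under new conditions, which can credit the intended cells with another population's behaviour. In reprogrammed rat fat cells, for instance, the marker O4 overcounts myelin-forming cells because incompletely converted ones display it too.

That error needs a second population in the sample. Intact cold brown fat supplies one: monocyte-derived dendritic cells express F4/80, and dendritic cells probably account for most of the cycling, so more Ki67 in that gate needn't mean dividing macrophages.

Here, filtration removes the donors' cells, and every cell measured descends from one macrophage clone. Identity is already settled. Use the F4/80 gate as planned, average each triplicate, and compare six cold with six warm values. A rise means that the medium stimulates DNA synthesis in this macrophage line.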